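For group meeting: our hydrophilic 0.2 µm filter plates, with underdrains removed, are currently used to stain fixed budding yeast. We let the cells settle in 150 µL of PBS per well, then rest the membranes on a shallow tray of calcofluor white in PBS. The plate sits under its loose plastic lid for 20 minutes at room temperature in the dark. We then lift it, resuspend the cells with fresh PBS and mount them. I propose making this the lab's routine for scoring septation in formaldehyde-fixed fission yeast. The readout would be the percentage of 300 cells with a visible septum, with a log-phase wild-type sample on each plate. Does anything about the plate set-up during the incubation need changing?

The dye must pass from the tray through the membrane to the cells. A wetted hydrophilic membrane provides a continuous liquid path, and 0.2 µm pores admit calcofluor while retaining yeast. That path also lets PBS drain outward, however, and a loose lid does nothing to hold it back. The question is whether this flow can keep the dye from arriving.

In a standard 96-well plate, 150 µL stands about 5 mm high, giving at most about 50 Pa of pressure. A typical permeability of 10 mL per minute per square centimetre per bar then gives a downward flow near 1 µm per second, or a few tens of microlitres per well in 20 minutes. With a diffusion coefficient of a few hundred square micrometres per second, dye can penetrate a few hundred micrometres against that flow. This would poorly stain cells suspended high in the well, but these have settled onto a membrane only about 100 µm thick. A substantial fraction of the tray concentration should reach them within minutes, and the wells will stay wet.

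Drainage could also dilute the dye beneath the plate, and the membrane could bind some. Both effects already apply to the budding yeast stained in this set-up, and neither depends on the species.

Fission yeast are comparably large and should settle similarly. They have little or no chitin, but calcofluor strongly stains the glucan of their primary septum, which formaldehyde leaves in place. Fixed cells cannot finish dividing during the incubation, and septated and unseptated cells are both retained for resuspension. Finally, the readout is a count of conspicuous septa, so moderate differences in brightness should not shift it, while the wild-type sample would reveal a general staining failure.

Nothing about the plate set-up during incubation needs changing, and the method can be adopted as proposed.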